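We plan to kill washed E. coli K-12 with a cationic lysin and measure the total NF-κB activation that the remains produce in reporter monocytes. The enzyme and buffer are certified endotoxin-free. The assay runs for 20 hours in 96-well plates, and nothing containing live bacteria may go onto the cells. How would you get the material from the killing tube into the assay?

Best answer: Most people would worry first about endotoxin arriving with the enzyme, but your certification covers that.

I would think harder about the need to exclude one component while measuring all the rest. Any separation sorts by some property, and whatever part of your target shares that property leaves too. People who purify the tissue molecule versican by its charged sugar chains, for example, lose the cleaved pieces that lack chains, and underestimate that end of the protein.

Your tempting separation is a sterilizing filter, which sorts by size. If the inflammatory material is in large pieces, it will stay behind with the bacteria, and the killing will look quieter than it is.

That loss can be complete with lysin-killed Pseudomonas aeruginosa, where a 0.22 µm filter can erase the signal, possibly by trapping lysin-bound aggregates. Treat it as a suspicion for E. coli, and let the lysin do the sterilizing. Pilot a dose and time that leave no colonies when you plate 100 µL, with residual enzyme neutralized, and incubate overnight at 37°C. Check each preparation that way. Use whole lysate, since spinning may also cost activity. Resuspend it and add 20 µL to 180 µL of cells, with antibiotics that cover your strain. Filter a matched portion solely to learn how much signal that removes.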